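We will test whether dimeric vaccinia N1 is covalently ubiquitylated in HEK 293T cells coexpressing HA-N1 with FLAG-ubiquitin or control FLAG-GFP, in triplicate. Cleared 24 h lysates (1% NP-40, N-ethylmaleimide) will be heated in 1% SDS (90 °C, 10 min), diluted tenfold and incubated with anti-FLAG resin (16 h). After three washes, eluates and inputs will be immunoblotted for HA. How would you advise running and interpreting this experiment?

I picture myself as an HA-N1 subunit of about 15 kDa, paired with another in the cytosol. During the 24 hours of expression, I may acquire FLAG-ubiquitin. My first vulnerable moment is lysis, when deubiquitylases could strip it off within minutes while I wait for the clearing spin. Fresh N-ethylmaleimide disables most of them, so with cold, prompt handling I should reach the heating step still modified.

Next I spend ten minutes at 90 °C in 1% SDS. I unfold and lose my partners, and the remaining enzymes are inactivated, but my isopeptide bond survives. After dilution, I have 16 hours in 0.1% SDS, made gentle enough for the antibody by NP-40 in the diluent. Could I refold and, though unmodified myself, ride down on a ubiquitylated partner? A little re-pairing is conceivable, although I am now dilute and surrounded by detergent. Even then, sample buffer separates us again and I run at 15 kDa. To mislead, a non-covalent complex would have to survive that second denaturation and mimic ubiquitin-sized steps, which is very unlikely.

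On the gel, one FLAG-ubiquitin puts me near 24–25 kDa and two put me near 34 kDa, whereas a stubborn dimer would run near 30 kDa and also appear in control inputs. Antibody light chain shed from the resin could sit beside me at 25 kDa, but it would show in the FLAG-GFP eluate too, and peptide elution or directly conjugated anti-HA avoids it.

I would run the experiment as planned, with fresh N-ethylmaleimide and the overnight incubation at 4 °C. Given comparable HA-N1 inputs, shifted HA bands or a ladder recovered with FLAG-ubiquitin but not FLAG-GFP demonstrate covalent ubiquitylation of N1 in these cells. I would not count an unshifted band as evidence, and a ladder alone would not distinguish a chain from several singly modified sites.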